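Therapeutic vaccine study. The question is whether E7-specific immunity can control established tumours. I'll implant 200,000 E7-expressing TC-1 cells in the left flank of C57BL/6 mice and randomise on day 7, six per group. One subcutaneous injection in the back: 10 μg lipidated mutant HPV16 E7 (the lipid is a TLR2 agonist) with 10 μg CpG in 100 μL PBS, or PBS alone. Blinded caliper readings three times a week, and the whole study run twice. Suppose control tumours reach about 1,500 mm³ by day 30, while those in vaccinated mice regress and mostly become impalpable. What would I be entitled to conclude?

Let's follow a TC-1 cell. It lands in the flank, survives the first few days, and by day 7 belongs to a small, growing tumour displaying E7 peptide on MHC class I. We randomise only then, so poor engraftment cannot explain the difference, and the controls show what that cell does if left alone.

Now we inject the back. Within hours, dendritic cells there meet E7 alongside TLR2 and TLR9 signals and head for the draining nodes. Our tumour cell experiences, at most, a brief wave of circulating cytokines. About a week later, E7-specific CD8 T cells can arrive and begin killing.

Could that early innate wave do the job by itself? PBS does not control for it, so we should size it up. CpG can have substantial antitumour effects when given repeatedly or into a tumour. Here we have one modest dose, with a little lipoprotein, away from the tumour. That might delay growth, but it would have to eliminate most of an aggressive tumour and hold it down for three weeks. This is unlikely, whereas antigen-specific T cells readily explain it.

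So we can conclude that one dose of this formulation reproducibly causes regression of established day 7 TC-1 tumours through day 30, with E7-specific immunity by far the likeliest explanation. Specificity remains an inference: to demonstrate it, we would add an irrelevant lipidated protein plus CpG, with CD8 depletion to identify the effector. We have not shown that both adjuvants are needed or that impalpable tumours are permanently cured.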